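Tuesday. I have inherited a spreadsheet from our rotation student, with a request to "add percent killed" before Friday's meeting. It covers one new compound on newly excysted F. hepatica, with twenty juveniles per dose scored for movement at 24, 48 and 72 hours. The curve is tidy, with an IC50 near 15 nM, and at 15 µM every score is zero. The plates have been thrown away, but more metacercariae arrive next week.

I am tempted to write 100%, but what did anyone actually see? They saw stillness. Juveniles can stay alive and motionless for days at a thousand times the motility IC50, which is exactly our top dose. Neither the zeros nor the potency tells me how many died. On Friday I will report "inhibits motility, 0/20 moving at 15 µM, killing not determined". Rescoring movement would settle nothing, so next week I will finish the exposure with fluorescein diacetate and propidium iodide, include live and killed controls, and count red-only flukes as dead.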